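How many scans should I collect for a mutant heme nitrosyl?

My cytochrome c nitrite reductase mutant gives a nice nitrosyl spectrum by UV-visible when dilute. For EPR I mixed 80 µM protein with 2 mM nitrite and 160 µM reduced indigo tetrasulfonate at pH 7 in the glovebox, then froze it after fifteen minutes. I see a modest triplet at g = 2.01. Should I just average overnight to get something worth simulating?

Averaging won't fill empty sites. Your nitrosyl probably sheds NO, and two equivalents of dye cannot keep rebuilding it. Supplying free NO reverses that loss and may double or triple your signal.

Reduce for 30 minutes, then add about 30 equivalents of DEANO (diethylamine NONOate, 2.4 mM for you) from anaerobic stock at pH 11 or above. Leave it capped another hour before freezing anaerobically, since mutants can convert very slowly. That schedule isn't optimized, so check that the heme absorbance levels off, and compare against a tube frozen before the addition.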